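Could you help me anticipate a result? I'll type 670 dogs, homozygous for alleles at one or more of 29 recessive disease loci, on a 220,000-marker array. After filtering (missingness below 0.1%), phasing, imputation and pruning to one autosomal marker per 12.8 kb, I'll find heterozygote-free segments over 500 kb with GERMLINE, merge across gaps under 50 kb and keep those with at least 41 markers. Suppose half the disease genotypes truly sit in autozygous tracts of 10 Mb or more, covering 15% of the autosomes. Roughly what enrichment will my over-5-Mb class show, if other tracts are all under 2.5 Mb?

With perfect detection, the over-5-Mb class would contain 50% of the disease genotypes and cover 15% of the autosomes, giving an enrichment of 0.50/0.15, or about 3.3. The question is whether the pipeline moves much sequence into or out of that class.

Marker supply is ample. At one marker per 12.8 kb, a 10 Mb tract holds about 780 markers, while the 41-marker minimum corresponds to roughly 520 kb and matters only near the shortest accepted length.

Fragmentation deserves more attention, because one false heterozygote interrupts a heterozygote-free run. At a rough error rate of 0.01 to 0.1% after filtering, a 10 Mb tract would contain 0.08 to 0.8 such calls. However, an isolated error leaves about 26 kb between its flanking markers, which the 50 kb merge repairs, provided GERMLINE extends segments to the mismatching marker rather than stopping at coarse word boundaries. Breaks persist mainly where markers are sparse or errors fall close together. Even if one in five persisted, there would be only about 0.02 to 0.16 breaks per 10 Mb, and a single break would usually leave most of the tract above 5 Mb. Such losses also reduce disease genotypes and genome coverage in similar proportions, largely preserving the ratio.

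The opposite risk is that merging promotes short tracts. Since these are all under 2.5 Mb, passing 5 Mb would generally require at least three in succession, each separated by less than 50 kb. Such chains should contribute little beside the 15% already in long tracts. Chance homozygosity at tract ends adds perhaps tens to hundreds of kilobases, only a few percent of their length.

The expected enrichment is therefore about 3.3-fold, measured as the share of disease genotypes in the class divided by the share of the autosomes it covers in the same dogs.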